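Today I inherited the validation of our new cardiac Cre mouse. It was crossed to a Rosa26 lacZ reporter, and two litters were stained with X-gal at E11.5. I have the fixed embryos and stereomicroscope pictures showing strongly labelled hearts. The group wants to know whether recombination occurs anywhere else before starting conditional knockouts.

I should cut sections before clearing the liver, even in the cleanest embryos. A naturally reddish organ pressed against the underside of a blue heart could hold stain that I would overlook or call cardiac. That explanation is untested, and I am borrowing the concern from enhancer reporters, but my readout is identical. Looking inside will tell me whether it applies here.

My biggest practical risk is the core's routine processor, since xylene can wash out X-gal product. I will ask them explicitly to avoid it through to coverslipping. Starting in 70% ethanol, the embryos need 80%, 95% and three rounds of 100%, followed by paraffin:alcohol mixtures of 50:50, 80:20, 90:10 and 100:0, all for 20 minutes apiece.

I want 5 µm slices containing both organs from both litters, plus a Cre-negative sibling. Plain slides will show the blue, and H&E will identify the cells. I will believe liver labelling that is intracellular and repeats on a second section. Sinusoidal erythroblasts deserve attention, because deletion in blood could confuse our knockouts. If the heart stain has faded, I cannot trust an empty liver.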